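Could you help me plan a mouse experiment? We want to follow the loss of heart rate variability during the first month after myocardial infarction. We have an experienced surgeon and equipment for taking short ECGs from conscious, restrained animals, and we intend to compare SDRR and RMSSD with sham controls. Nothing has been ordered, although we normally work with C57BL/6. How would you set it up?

Start by picking a strain with plenty of variability while restrained, most likely a C57BL/6 × 129 F1 such as B6129SF1/J. Your usual mice sit so near the bottom of the range that a substantial infarct can go undetected. Hybrids offer roughly triple to quadruple the baseline, with a fall of some 60–80% after infarction.

Experience varies among labs, so verify this before operating. Acclimatise a few animals of each background and take ten-minute ECGs, looking for severalfold higher values in the hybrids. Then give intraperitoneal atropine (0.5 mg/kg) with propranolol (1 mg/kg), which should erase the difference ten minutes later.

Use the pilot variance to power for a smaller effect than I quoted, because the evidence is thin and does not directly cover purchased hybrids against shams. Include both sexes, three to six months old. Only about half will survive infarction, so ten survivors will take about 25 males or 20 females.

Finally, measure both groups on days 3, 7, 14 and 28. Surgery and buprenorphine make day 1 unreliable.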